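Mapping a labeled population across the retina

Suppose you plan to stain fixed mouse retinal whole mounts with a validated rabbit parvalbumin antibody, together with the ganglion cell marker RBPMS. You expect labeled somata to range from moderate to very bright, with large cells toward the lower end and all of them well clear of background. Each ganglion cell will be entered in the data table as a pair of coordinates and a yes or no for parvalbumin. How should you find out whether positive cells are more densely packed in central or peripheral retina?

Use the single parvalbumin stain and count in the ordinary way.

Variation in brightness needs extra work when it is to be read as variation in protein content. In retina from parvalbumin reporter mice, large ganglion cells can look dim with a rabbit stain and bright with a chicken stain. A claim that one type expresses more therefore calls for a second, independent antibody, tested in reporter-free tissue with the fluorophores swapped.

Your table, however, holds only positions and positive or negative calls. Those two stains agree on which cells are labeled, and a moderately bright cell well above background adds one to the count just as a brilliant cell does. Proceed as follows.

1. Stain all retinas with the same protocol, keeping track of their orientation. Include a piece without primary antibody to show the background.
2. Choose fields at fixed central and peripheral distances from the optic nerve head in each quadrant. Select them before viewing the parvalbumin channel, so that attractive patches are not favored.
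3. Collect stacks through the full depth of the ganglion cell layer, with settings that show the moderately labeled cells clearly.
4. Identify ganglion cells by RBPMS, which excludes displaced amacrine cells.
5. Score each as positive or negative using one criterion relative to local background. Count cells touching two adjacent borders of the field, and omit those touching the other two.
6. Calculate density as the number of positive ganglion cells divided by the field area in square millimeters.
7. Average the fields within each region for each mouse, then compare center with periphery using the mice as paired replicates.

Go ahead with the rabbit antibody, and report the result as parvalbumin-positive ganglion cells per square millimeter.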